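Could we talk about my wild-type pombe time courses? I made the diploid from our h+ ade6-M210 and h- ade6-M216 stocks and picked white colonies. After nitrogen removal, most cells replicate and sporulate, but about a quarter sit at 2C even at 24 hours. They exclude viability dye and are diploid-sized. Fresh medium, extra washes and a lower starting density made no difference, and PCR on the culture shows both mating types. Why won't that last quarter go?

Most likely that quarter expresses only one mating type, probably because mat1 has switched to give P/P or M/M cells. Selecting for ade6 complementation doesn't stabilize mat1, so such cells stay diploid and white, and arrest in G1 when starved, but cannot enter meiosis. Bulk PCR would still show both mating types.

Plate the culture for single colonies, replicate about 50 onto malt extract, and stain with iodine after three days at 25°C. Roughly a quarter staining negative would fit, and PCR on those colonies can confirm it. Positive colonies can still be mixtures, so fluorescent map3 (P) and mam1 (M) promoter reporters are a more direct test. If the 2C cells express both, suspect inefficient entry and try 25 to 28°C with better aeration.

The lasting fix is to use nonswitching mat1-P H1Δ17 and mat1-M H1Δ17 parents, with natMX linked to one allele and hphMX to the other. Mate on malt extract, streak the next day onto YE with both antibiotics, and use fresh colonies. Meanwhile, restart from a sporulation-positive colony or a fresh cross, freeze it immediately, and keep precultures short, though the problem can recur. With the reporters, you can also restrict analysis to small cells expressing both.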